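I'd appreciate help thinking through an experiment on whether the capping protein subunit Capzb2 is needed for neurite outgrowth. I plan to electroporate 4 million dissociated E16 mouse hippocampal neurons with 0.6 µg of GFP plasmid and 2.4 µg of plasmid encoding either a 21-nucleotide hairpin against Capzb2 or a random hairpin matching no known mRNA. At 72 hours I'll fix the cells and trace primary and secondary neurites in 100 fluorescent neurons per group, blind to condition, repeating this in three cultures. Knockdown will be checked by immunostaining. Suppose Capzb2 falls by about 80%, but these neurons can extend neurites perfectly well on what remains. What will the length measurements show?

If the remaining 20% of Capzb2 is enough for outgrowth, any length difference would have to come from something else that differs between your groups. Electroporation injury, GFP expression and total DNA are matched, so the hairpins are the main candidates.

Hairpin expression can burden the microRNA machinery or provoke stress responses, and neuronal morphology is sensitive to both. However, your control receives the same amount of hairpin plasmid, so it should share most of that burden. Both groups might be somewhat shorter than untreated neurons without differing from each other.

The random hairpin does not control for sequence-specific off-target effects, since each hairpin has its own seed and can repress its own set of unintended transcripts. To separate the groups, that repression would have to affect outgrowth enough to stand out against considerable variation between neurons and cultures. This does happen with some hairpins, but most seed effects are modest, and nothing you describe points to a troublesome sequence. It is a reason to verify a positive result, rather than to predict one.

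I would therefore expect primary and secondary neurite lengths to be about the same in both groups, with broadly overlapping distributions, despite clearly reduced Capzb2 staining in the GFP-positive knockdown cells. That would show that an 80% reduction by 72 hours is compatible with normal outgrowth. It would not show that Capzb2 is dispensable, because residual protein remains and early growth occurs while the original pool is still declining. Testing an absolute requirement would need more complete, earlier removal, such as a conditional knockout. If you do see shortening, confirm it with a second hairpin and rescue with hairpin-resistant Capzb2 before attributing it to the protein.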